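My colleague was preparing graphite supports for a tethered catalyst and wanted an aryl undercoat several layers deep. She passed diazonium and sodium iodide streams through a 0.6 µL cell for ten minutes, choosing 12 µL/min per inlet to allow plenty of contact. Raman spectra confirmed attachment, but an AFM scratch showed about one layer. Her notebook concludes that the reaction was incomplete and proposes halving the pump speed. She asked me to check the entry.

The proposed change probably goes in the wrong direction. Dividing the cell volume by both flows together gives a residence time of 1.5 seconds, which is already long for this chemistry. A monolayer can result from flow that is too slow as well as too fast. The likely cause here is iodine, which forms along with the aryl radicals and destroys them as it collects. Her Raman signal establishes bonding to graphite but cannot show how many layers grew.

I recommend repeating the ten-minute coating at 30, 90 and 270 µL/min per inlet. These settings surround 0.2 seconds of residence, a starting estimate with only limited support. She should compare scratch depths at the same location and extend the range if the middle setting does not win. Mapping her existing sample would also help, since a rise and then a decline toward the outlet would fit iodine trapping.

Once she has the best flow, she should leave it alone and lengthen the run, allowing an hour or two for a few nanometres.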